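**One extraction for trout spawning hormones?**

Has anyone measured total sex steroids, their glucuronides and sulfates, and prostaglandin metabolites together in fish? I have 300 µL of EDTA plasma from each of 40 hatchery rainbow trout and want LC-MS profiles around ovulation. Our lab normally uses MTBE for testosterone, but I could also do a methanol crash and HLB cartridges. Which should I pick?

**Best answer**

Much of the steroid in plasma travels attached to proteins, so precipitating them can remove your analytes too. Choose precipitation and HLB, but digest briefly beforehand, which probably releases the bound share. Phosphoric acid is a poor substitute because it can decrease yields. With MTBE, expect to lose essentially all conjugates and most prostaglandin metabolites.

After mixing in your standards, give each sample 6 µL of proteinase K (20 mg/mL) and 6 µL of CaCl2 (0.25 M). Agitate well at 37 °C for 15 minutes. Then add 150 µL of ZnSO4 (0.1 M) and 300 µL of chilled methanol. Working at 4 °C, shake for 10 minutes and centrifuge for another 10 at 3,200 × g.

Bring 450 µL of supernatant to about 25% methanol with 270 µL of water. Pass it through conditioned HLB, rinse with water and 5% acetonitrile, and recover with acetonitrile.

I cannot promise the same gain in trout. Split a plasma pool, omit the enzyme from half, and compare raw areas for the native hormones.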